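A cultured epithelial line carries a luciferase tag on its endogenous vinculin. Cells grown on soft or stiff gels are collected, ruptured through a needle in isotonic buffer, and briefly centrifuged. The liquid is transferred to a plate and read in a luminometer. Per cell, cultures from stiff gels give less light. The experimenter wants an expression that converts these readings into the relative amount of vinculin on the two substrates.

Let each cell contain an amount T. Without detergent, a share p sediments with membranes and cytoskeleton, so the reading is proportional to T(1 − p). Dividing gives:

light ratio = (T_stiff/T_soft) × (1 − p_stiff)/(1 − p_soft).

Thus, halving the share left suspended halves the light at constant T, and supernatants alone cannot separate the two factors.

Obtain T from uncleared homogenate. Resuspend the pellet to the supernatant's volume, read equal volumes, and calculate p = P/(P + S) from their signals. Confirm that P + S approximates the uncleared reading, and infer abundance from T.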